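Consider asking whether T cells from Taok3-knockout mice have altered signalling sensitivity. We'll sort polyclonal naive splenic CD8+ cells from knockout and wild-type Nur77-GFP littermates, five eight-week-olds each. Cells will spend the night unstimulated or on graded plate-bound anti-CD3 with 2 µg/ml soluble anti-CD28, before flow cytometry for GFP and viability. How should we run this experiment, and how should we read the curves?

Let's begin with what makes a cell green. Nur77-GFP accumulates with antigen receptor signalling and responds little to cytokines, so we're measuring signal integrated overnight, plus GFP left from self-recognition in the mouse. Our unstimulated wells show that background. If Taok3 did nothing, the curves should overlap.

Could different receptor repertoires separate them? The knockout might alter thymic selection, but anti-CD3 binds an invariant subunit and bypasses antigen specificity. Repertoire would have to change the responsiveness of much of the population to move the curve appreciably. That is unlikely to dominate among sorted naive cells, and baseline GFP, CD5 and surface TCR on a spare aliquot would reveal such a shift.

Could death hide a response? If stimulated knockout cells died preferentially, we would be reading selected survivors. That requires a substantial survival gap, which our viability measurement will show, especially if we also count live cells at each dose.

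So we can run this as planned. We sort CD8-positive, CD44-low, CD62L-high cells, leaving CD3 and TCR antibodies out of the sort. We plate equal numbers, with both genotypes on each plate, across roughly 0.01–10 µg/ml coating anti-CD3 in threefold steps, keeping anti-CD28 constant. After about 16 hours, we record the percentage of live singlets above each mouse's unstimulated GFP level and the brightness of those responders, then fit a midpoint and plateau per mouse. A rightward knockout shift means reduced sensitivity, and a leftward shift means increased sensitivity. A lower plateau with the same midpoint means reduced maximal output or fewer competent cells. Overlapping curves mean no detectable change in this overnight, costimulated response.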